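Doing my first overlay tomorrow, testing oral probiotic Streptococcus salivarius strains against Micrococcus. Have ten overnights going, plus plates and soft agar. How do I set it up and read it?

Grow the producers first, then overlay. Spot 2 to 5 µl of each overnight onto dry plates, five per plate, in duplicate. Include K12 as a positive control if you have it. Blood agar or BHI works, ideally with 0.1% calcium carbonate to limit acid inhibition. Let the spots dry and incubate for 18 to 24 hours at 37°C in 5% CO2 or a candle jar. Start a Micrococcus overnight too.

Next day, mix 100 µl of Micrococcus into 5 ml of soft agar at 45 to 48°C and pour gently from the edge. Overlay an unspotted plate as your lawn control.

Incubate aerobically at 30 to 37°C for 24 to 48 hours, then measure from spot edge to lawn. Sharp, clear halos suggest bacteriocin, while narrow, hazy ones may just be acid.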